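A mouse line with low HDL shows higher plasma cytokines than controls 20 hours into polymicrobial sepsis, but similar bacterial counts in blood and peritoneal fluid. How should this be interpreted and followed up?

The likeliest interpretation is that these mice control bacteria normally but respond with more inflammation to the same burden. One time point can't exclude an earlier clearance defect, or show that low HDL itself is responsible.

I'd consider these explanations, roughly in this order:

- They may neutralize bacterial products poorly. HDL binds LPS and lipoteichoic acid, which colony counts don't measure. Preincubate LPS with plasma from each genotype, compare activity on TLR4 reporter cells, and see whether adding HDL closes the gap.
- They may make too little corticosterone, because mouse adrenals depend on HDL cholesterol during stress. Not every low-HDL line is affected, so measure corticosterone, ACTH and glucose, and stain frozen adrenals with Oil Red O. Corticosterone below that of septic controls despite high ACTH would justify a steroid replacement experiment. Give each genotype steroid and vehicle arms and judge rescue within genotype, since steroids can also close a gap by harming controls.
- Their macrophages may be hyperresponsive, since poor cholesterol efflux enhances TLR signaling. This moves to the top if the line lacks ABCA1. Compare LPS dose responses of isolated macrophages in identical medium.
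- The cytokines may reflect worse organ injury, including reduced renal clearance. Check whether urea, creatinine and ALT diverge first.

Start with corticosterone and chemistry on any banked plasma. Then collect samples at baseline, 4 to 6 hours and 20 hours, using about eight sex-matched littermates per genotype per time point. Measure IL-6, TNF, IL-10 and temperature, and culture liver, spleen and lung too, since blood counts are noisy and can miss tissue burden. An early cytokine excess favors poor neutralization or hyperresponsive cells, while a normal rise that fails to resolve favors inadequate steroid feedback or clearance. Sample at matched clock times and within two or three minutes of touching the cage, because handling raises corticosterone. Record any earlier deaths, which bias the 20-hour comparison.

To establish causality, restore HDL with reconstituted particles or apoA-I expression and follow organ injury and survival alongside cytokines. If restoring HDL doesn't help, use bone marrow chimeras to test for a direct effect of the mutation in leukocytes.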